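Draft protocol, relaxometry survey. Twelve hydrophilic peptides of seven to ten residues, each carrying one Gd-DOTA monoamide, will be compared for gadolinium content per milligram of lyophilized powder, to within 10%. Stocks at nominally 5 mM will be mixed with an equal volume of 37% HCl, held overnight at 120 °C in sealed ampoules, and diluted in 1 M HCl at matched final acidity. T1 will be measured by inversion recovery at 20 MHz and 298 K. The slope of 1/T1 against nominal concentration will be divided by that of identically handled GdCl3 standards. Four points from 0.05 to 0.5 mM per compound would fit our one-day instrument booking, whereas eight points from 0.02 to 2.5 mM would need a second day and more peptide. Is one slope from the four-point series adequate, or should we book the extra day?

The slope ratio gives gadolinium content only if the metal ends up in the same form in samples and standards, so that matters more to me than the number of points. These peptides are short and hydrophilic, so I see little reason for them to stay undissolved or stick to the tube. Water and counterions in the powder will lower the slope, but that is part of what I want to measure.

In the ampoule, could some gadolinium stay chelated? DOTA monoamides are very inert near neutrality, but about 6 M HCl overnight at 120 °C should strip them and hydrolyze the peptide too. The metal isn't volatile, the seal prevents evaporation, and its chloride is soluble. On dilution, could it rebind or precipitate? At molar acidity the ligand and amino acids are protonated, and neither hydroxide nor phosphate will come down. Any effect of acid and chloride on relaxivity cancels against the matched standards.

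So I expect the same free ion in every tube, with no aggregation or binding equilibrium to bend the line. Is there enough signal? Taking a typical relaxivity of about 12 per mM per second, my series adds 0.6 to 6 per second to a background near 0.4. Even at half the nominal content, that is ample for T1 measurements typically good to a percent or two, and the slope should be good to a few percent.

What would eight points buy? The 0.02 mM point adds little leverage, and 2.5 mM is undiluted digest in 6 M acid, which would be awkward to match to the rest. Weighing error is shared by every dilution of a stock, so extra points wouldn't reduce it.

I'm confident that one four-point slope per compound is adequate for 10%, and I'll keep the one-day booking.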